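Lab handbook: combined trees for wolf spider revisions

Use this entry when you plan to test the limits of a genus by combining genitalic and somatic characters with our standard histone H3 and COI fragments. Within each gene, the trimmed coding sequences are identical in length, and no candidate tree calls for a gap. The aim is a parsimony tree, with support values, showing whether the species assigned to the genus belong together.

1. Load the two genes in the normal way. Extra preparation is warranted when length-variable arachnid rRNA is optimized directly alongside morphology, because editing the matrix can then alter the alignment and cost you a clade. These gap-free coding fragments have the same alignment on every tree, so locking their sites would have no effect on the result.

2. Add the morphological matrix at weight one and use equal costs. This gives a simple baseline in which every change counts as one step.

3. Search the molecules and the morphology separately, then together. The separate trees show which evidence favors the genus and whether any group is lost in combination.

4. Rerun the search after rescoring any characters. The tree may change, but the nucleotide columns cannot, so read the difference as an ordinary consequence of the new scoring.

5. Calculate Bremer support, which shows how many extra steps it takes to lose each group. Base the revision on the strict consensus from this standard combined search.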